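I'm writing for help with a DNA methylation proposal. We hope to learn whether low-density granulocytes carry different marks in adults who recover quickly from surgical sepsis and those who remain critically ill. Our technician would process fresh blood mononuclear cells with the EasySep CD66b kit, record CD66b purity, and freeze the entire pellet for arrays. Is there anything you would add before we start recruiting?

Hold back an aliquot before freezing and stain it for CD14 alongside CD66b. In adults with surgical sepsis, your procedure collects CD66b-low CD14⁺ monocytic cells with the CD66b-high granulocytic cells. The lineages differ in methylation, so unequal proportions can imitate an outcome-related mark despite excellent CD66b purity.

I can't give you a dependable figure for their abundance, so examine several products from each group. Use Fc block, a viability dye and a control omitting only CD66b to set its cutoff. Gate live singlets with monocytes included, and count the CD14⁺ CD66b-low cells even where they slip under the cutoff.

Each cell contributes about equal DNA. A ten-point gap in monocytic percentage could therefore shift methylation by up to about ten points at lineage-specific sites.

If the possible shift is trivial beside the effect you seek, continue with CD14 in your purity panel. Otherwise, report both fractions and describe mixed-cell methylation. For granulocyte-specific marks, try CD14 depletion first, and commit your arrays after confirming composition, recovery and activation.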